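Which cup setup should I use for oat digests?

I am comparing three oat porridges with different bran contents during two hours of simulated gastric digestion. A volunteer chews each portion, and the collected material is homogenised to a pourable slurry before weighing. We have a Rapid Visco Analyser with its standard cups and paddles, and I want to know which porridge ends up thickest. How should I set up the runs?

Use the standard smooth cup and paddle as supplied, and load every porridge at the same solids content. Otherwise, differences in water and saliva could pass for an effect of bran.

Chewed food causes trouble when it goes in as an intact, cohesive bolus. The paddle can then tow the lump through thin liquid without mixing it, and three thin wall baffles are needed to give it something to break against. You homogenise yours to a slurry, so there is no lump to tow. Baffles would alter the calibrated geometry for no clear gain.

1. Throw away the volunteer's first three mouthfuls to let salivation and chewing stabilise. Homogenise all later samples for the same time at the same speed, and keep the delay before loading constant, since salivary amylase is already working.
2. Determine the dry matter fraction of each slurry. Divide 3.1 by that fraction to get the grams needed for about 25 ml of digest at 12.5% solids.
3. Bring the slurry to 25% solids with water. If any is already wetter than that, choose a lower common target for all three.
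4. Mix 1:1 with gastric fluid, including pepsin and the acid required to reach pH 3.
5. Run for 120 minutes at 37 °C and 120 rpm, recording each second from the outset. Do three replicates per porridge in random order.
6. Check on the first run that the slurry circulates evenly and that the signal is within the instrument's useful range.
7. Compare the final apparent viscosities, taking the scatter between replicates into account.

Expect fairly smooth curves, and read them in the ordinary way. They describe the thickness of homogenised digests. They cannot tell you how quickly an intact mouthful would fall apart, and viscosity alone will not predict glucose release.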